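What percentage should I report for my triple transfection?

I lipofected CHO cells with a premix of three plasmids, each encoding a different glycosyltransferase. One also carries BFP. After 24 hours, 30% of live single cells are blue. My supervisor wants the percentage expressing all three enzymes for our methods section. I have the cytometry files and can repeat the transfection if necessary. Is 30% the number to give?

Put distinguishable reporters on the other two plasmids and repeat, counting only cells positive for all three. Blue alone cannot identify them. Premixed lipofection delivers thousands of copies, but perhaps only half of expressing cells detectably express the full trio, and more DNA is unlikely to change that.

Compensate using single-plasmid transfections. For each color, set the threshold on cells transfected with just the other two plasmids. Then report both the any-positive and triple-positive percentages of live singlets.

Your existing files support only an estimate:

Complete fraction = blue fraction × c/[c + q(1−c)].

Here c is the triple-positive share of cells expressing anything, and q is the share of partial expressers that are blue. If the three plasmids behave alike, q lies between 1/3 and 2/3. Assuming c is about 0.5, your 30% becomes roughly 18 to 23%.

Label that range as a derived estimate. The assumed c has thin support and may differ in CHO cells or with more efficient transfection. Your three-color repeat will measure it, provided the reporters are bright enough.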